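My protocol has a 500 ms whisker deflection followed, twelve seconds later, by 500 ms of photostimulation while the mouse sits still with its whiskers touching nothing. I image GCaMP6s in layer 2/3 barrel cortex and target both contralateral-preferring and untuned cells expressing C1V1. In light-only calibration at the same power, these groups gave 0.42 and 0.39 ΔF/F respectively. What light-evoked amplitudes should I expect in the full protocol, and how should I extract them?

Whisker input recruits inhibition that lowers the light responses of some cells when the two stimuli arrive together. In that case, well-driven neurons reach about the sum of their separate responses, while untuned and ipsilateral-preferring neurons end up roughly 0.1 ΔF/F below it.

Your light arrives twelve seconds after the deflection, with nothing touching the whiskers. The evoked inhibition will have ended long before then, so use your calibration as it stands. Expect about 0.42 in the contralateral-preferring cells and 0.39 in the untuned cells, with no deduction for either.

Extract the amplitudes in the ordinary way. Take F0 as the mean fluorescence during the second before light onset, by which time the whisker-evoked calcium transient should have decayed. Calculate (F − F0)/F0 over the same response window that you used for calibration, leaving out any frames contaminated by the stimulation laser. Average over trials for each cell and then over cells in each group. A few repeated calibration trials at the end of the session will reveal any drift in focus or targeting.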